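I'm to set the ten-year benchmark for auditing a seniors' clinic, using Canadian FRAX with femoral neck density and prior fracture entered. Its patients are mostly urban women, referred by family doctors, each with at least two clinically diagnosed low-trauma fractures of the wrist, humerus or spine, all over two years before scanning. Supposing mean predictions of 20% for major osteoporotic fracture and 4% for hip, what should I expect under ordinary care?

I'd be applying a figure for a broad category to one narrow slice of it. A blended figure tends to hide whatever is extreme in one component. I remember this from bacterial heat measurements, where one growth rate can look untouched by an additive although its ingredients, maximal rate and nutrient affinity, have both moved.

My blended figure is the weight FRAX gives to "prior fracture", whatever the number or site. These patients are all from the high-risk end, so fractures should exceed the prediction, and I could blame the clinic unfairly.

The size has to come from known corrections. Even with density included, old multiple fractures call for 1.3 on major fracture probability and 1.7 on hip. One clinical vertebral fracture would get just the 1.3, and a lone hip fracture nothing. I'll apply each factor once, keep in mind that the hip factor is imprecise, and set benchmarks of about 26% and 6.8%.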